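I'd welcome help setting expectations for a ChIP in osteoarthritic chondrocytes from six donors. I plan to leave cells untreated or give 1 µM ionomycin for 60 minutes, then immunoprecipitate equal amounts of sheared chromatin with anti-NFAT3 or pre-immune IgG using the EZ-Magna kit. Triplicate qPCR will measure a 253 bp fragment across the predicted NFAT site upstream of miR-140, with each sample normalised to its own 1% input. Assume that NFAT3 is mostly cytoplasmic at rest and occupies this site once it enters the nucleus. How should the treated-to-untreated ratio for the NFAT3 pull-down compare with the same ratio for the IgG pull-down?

Let's follow NFAT3 through the hour. At rest it is phosphorylated and mostly cytoplasmic. We add ionomycin, calcium rises within seconds, calcineurin dephosphorylates it, and over the next tens of minutes it accumulates in the nucleus and occupies our site.

Is it still there when we fix? If calcium falls, kinases send it back out, so a long wash or trypsinisation of live cells could cost us signal. But ionomycin in ordinary calcium-containing medium keeps the stimulus going, and 1 µM for an hour should leave most chondrocytes intact. The usual kit procedure adds formaldehyde straight to the medium, trapping NFAT3 before any washing. As long as we do that, it has little opportunity to leave.

Next we ask whether a nucleus full of incoming factors makes all chromatin stickier. To mimic binding, background would have to rise about as much as the specific signal. Yet these factors add very little to total nuclear protein, we load equal chromatin, and each input corrects for how much of the locus is present. General stickiness would also appear in the IgG. Stray NFAT3 crosslinking would not, but it should be weak beside an occupied site, and a distant region without an NFAT motif would reveal it.

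So we expect the treated-to-untreated ratio for NFAT3 to be clearly above one, perhaps severalfold as a rough estimate, while the IgG ratio stays near one. IgG will be noisier because it recovers so little DNA, but across the six donors the NFAT3 ratio should be the larger.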